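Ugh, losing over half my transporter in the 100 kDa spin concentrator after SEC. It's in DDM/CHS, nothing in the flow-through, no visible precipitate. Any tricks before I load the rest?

Most likely it's sticking to the membrane, or aggregating in the concentrated layer against it. Before discarding that unit, add 100 to 200 µL of SEC buffer, leave it on ice for 10 minutes and gently pipette it over the membrane. You may get a useful amount back.

For the rest:

1. Pre-rinse the concentrator with your DDM/CHS buffer and use the smallest unit practical, since adsorption scales with area. If you used PES, try regenerated cellulose, or vice versa.
2. Spin at about 1,000 to 2,000 g at 4 °C in 3 to 5 minute bursts, mixing gently between them.
3. Pool only the peak fractions and stop at the lowest concentration you need. Add 5 to 10% glycerol or a stabilizing ligand if your next step allows.

Try a small aliquot first, comparing total protein before and after. If recovery is still poor, rinse the emptied membrane with SDS sample buffer and run that on a gel beside the load and flow-through. A strong band in the rinse confirms loss on the membrane. Dilute protein in the flow-through can be missed by A280, and would call for a 50 kDa cutoff, though that retains more detergent.

As a fallback, bind it to a little affinity resin, if still tagged, and elute in a small volume.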